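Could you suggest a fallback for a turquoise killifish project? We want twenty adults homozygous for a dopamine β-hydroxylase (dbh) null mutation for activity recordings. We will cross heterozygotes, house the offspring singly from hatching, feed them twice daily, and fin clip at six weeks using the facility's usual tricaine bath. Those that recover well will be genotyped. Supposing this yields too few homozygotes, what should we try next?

Competition from stronger siblings is the obvious suspect, but fish housed alone have no rivals for food. Notice instead that an animal must survive a procedure designed for normal fish before you learn what it is. When a mutation lowers tolerance of the identification step, searching for mutants destroys them, while their relatives make the method look harmless. Here, three quarters of the brood could wake uneventfully from a bath that endangers the quarter you want. Rearing more would simply repeat the loss.

That hazard is real in adult dbh-null zebrafish. They grow up normally, yet the routine 0.16 mg/ml of tricaine often kills them, for reasons unknown. They survive 0.08 mg/ml, a working value drawn from limited experience. Whether killifish share the sensitivity needs checking, and their dose must be worked out separately.

I would therefore change the first attempt. Ask your veterinarian to help establish the lightest anesthesia that abolishes the response to a gentle tail pinch while the gills keep moving regularly. Take fish singly, return them straight to fresh water, and look again that evening and the next morning. Genotype casualties and slow recoverers too, because an excess of homozygotes among them would point to the procedure. Keep breeding from heterozygotes, as the zebrafish homozygotes sometimes die during or soon after mating. Above all, start low with the very first unidentified animal, just as a zebrafish brood of this kind should start at 0.08 mg/ml.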